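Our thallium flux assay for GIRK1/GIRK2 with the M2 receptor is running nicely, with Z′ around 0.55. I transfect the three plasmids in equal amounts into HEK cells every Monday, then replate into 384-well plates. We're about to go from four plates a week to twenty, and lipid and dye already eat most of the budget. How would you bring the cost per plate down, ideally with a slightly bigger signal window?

I'd make a stable line, which eliminates lipid and usually widens the window because every cell responds. Allow two to three months, choosing clones by carbachol response. Meanwhile:

1. Switch to linear PEI, starting at 3:1 PEI to DNA by mass. Transfect one large batch and freeze assay-ready aliquots.
2. Compare GIRK1:GIRK2:M2 at 1:1:1, 2:2:1 and 1:1:2. Choose by stimulated over basal slope, since extra channel also raises background.
3. Try dye at half and a quarter strength, loading 20 µL per well for an hour, and minimize dispenser dead volume.
4. Titrate thallium from about 0.5 to 2 mM final, since less can reduce background entry.

Check the winning combination on a full control plate, and scale up if Z′ stays above 0.5.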